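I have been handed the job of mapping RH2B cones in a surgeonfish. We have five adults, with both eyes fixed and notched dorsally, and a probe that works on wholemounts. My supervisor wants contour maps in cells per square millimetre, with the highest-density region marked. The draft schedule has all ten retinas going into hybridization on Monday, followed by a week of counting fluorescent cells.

I need to hold back one eye per fish before Monday. Hybridization may pull photoreceptors off, so I could end up with low densities and a peak that merely marks where the tissue survived best. Counting more fields would not bring those cells back.

The five hybridized retinas will tell me which cones carry RH2B. I'll check fluorescence against brightfield in intact patches everywhere. If nearly every double cone has one positive member, I can count each pair as one RH2B cell.

My numbers will come from the five unhybridized retinas, mounted photoreceptors up. I'll run an optical fractionator over roughly 200 systematic random sites, tighten the grid around peaks, and aim for a coefficient of error under 0.1. Then I'll divide pairs by frame area and apply Gaussian smoothing matched to the grid.

Support for the loss explanation is slim, so I'll measure our own labelled-to-morphological ratio by region.

What if RH2B occupies only a local subset of identical-looking cones? Then I must map the label itself, confirm the pattern across fish, and report the densities as probably low.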